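Finding the protein in most surviving sperm precursors, I might hastily decide that an induced gene deletion had failed. Yet in a mouse testis sampled late, the cells that lost an essential protein have already died. The sample mainly shows those that escaped.

Yeast offers a similar trap. Silenced DNA strongly resists an induced polymerase for the first hours, but leaks under prolonged exposure, perhaps through brief openings over successive generations. The mechanisms differ, but in each case time shrinks an effect that was initially large.

Now for my own job.

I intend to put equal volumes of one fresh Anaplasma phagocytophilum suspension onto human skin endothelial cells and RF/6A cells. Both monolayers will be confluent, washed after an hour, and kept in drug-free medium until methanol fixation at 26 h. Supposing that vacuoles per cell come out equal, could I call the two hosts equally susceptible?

I would be reading the first hour's outcome from whatever remains the next day. My primary vacuoles are like the deleted cells, liable to drop out before I look, and any gap between hosts could close as the yeast difference does. If the human cells admitted fewer bacteria but retained their vacuoles longer, I could get a tie and miss a real difference.

For RF/6A the loss is known. Vacuoles start releasing progeny at roughly 18 h, and even with secondary vacuoles appearing, a 26 h count is about fourfold low. For the human cells I have only a suspicion, so I cannot assume that the errors cancel.

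Here I can arrest the process instead of racing it. RF/6A wells get 105 µM chloramphenicol at 16 h, left on until fixation at 24–26 h. For the human cells, I will first test hourly supernatants on fresh monolayers, then add the drug about two hours ahead of release and check that vacuoles stay full.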